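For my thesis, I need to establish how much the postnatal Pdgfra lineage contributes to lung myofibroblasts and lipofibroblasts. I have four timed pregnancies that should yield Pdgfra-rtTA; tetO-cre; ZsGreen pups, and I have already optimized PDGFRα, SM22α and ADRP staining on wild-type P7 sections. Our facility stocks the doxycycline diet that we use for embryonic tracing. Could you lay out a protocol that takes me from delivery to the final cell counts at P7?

A quick experiment using the diet alone would probably understate the lineage's contribution. Newborns do not eat pellets, and milk is thought to provide too little doxycycline, so many true descendants would never turn green. Injecting the mothers leaves that dependence in place. The essential step is to inject the pups.

1. Feed ordinary chow throughout pregnancy. Earlier exposure can mark additional lineages, including endothelium. Reserve one litter to remain undosed.

2. Prepare doxycycline in sterile saline. A concentration of 10 mg/mL is convenient, though not required.

3. Weigh each pup at P0. Multiply 100 mg/kg by its weight in grams and divide by the concentration in mg/mL to obtain microliters. A 1.6 g pup needs 16 µL of that solution.

4. Inject this dose once, intraperitoneally, through a needle of 30 gauge or finer, and look for fluid escaping from the site.

5. Start the dam on 625 mg/kg doxycycline diet that day and continue until you collect lungs at P7. Describe the label as covering the first week, since induction continues beyond birth.

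6. Examine the first treated litter beside undosed pups of the same genotype. Green cells should be rare in the controls.

7. Calculate efficiency by dividing the number of green PDGFRα-positive cells by all PDGFRα-positive cells. If it is low, check your injections first, then try repeat dosing in a pilot.

8. Score fate separately, as the fractions of green cells positive for SM22α and for ADRP. Expect mostly myofibroblasts and few lipofibroblasts, but remember that sparse labeling could give the same split. For contribution, count the green fraction of each marker-positive population and interpret it alongside efficiency.

The advantage over diet alone rests on one laboratory's unquantified description, and the milk explanation is unproven. If you can spare a litter, give it the diet only and compare efficiencies yourself.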